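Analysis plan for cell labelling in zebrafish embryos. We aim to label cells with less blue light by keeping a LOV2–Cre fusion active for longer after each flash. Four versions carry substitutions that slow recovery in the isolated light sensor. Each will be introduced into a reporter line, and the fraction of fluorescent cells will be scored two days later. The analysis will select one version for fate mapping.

We will assume that background has risen until shown otherwise, because recovery mutations often break the switch, and labelling alone would reward leak. Every version and the parent will have lit and unlit siblings, matched for age and temperature. We will report dark fractions, reject leaky or unresponsive versions, and calculate induction as (light − dark)/(measured ceiling − dark). Survivors' deactivation will be estimated in the fusion by varying flash spacing, since it may change far less than published. Findings differ between laboratories, so these controls will test both expectations in embryos.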